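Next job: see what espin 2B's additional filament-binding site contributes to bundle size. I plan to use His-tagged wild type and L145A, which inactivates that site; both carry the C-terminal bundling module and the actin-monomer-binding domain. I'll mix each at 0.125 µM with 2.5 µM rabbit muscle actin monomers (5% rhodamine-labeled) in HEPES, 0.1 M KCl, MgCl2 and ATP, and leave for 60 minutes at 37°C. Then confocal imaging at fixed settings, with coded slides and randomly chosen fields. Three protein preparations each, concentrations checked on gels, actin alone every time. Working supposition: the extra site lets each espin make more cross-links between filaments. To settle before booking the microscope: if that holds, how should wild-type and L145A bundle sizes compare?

More cross-links per espin should help recruit and retain filaments, and fluorescence per unit length will report how many lie side by side.

Since I start from monomers, could the mutation instead change how much polymer forms? Actin at 2.5 µM is far above its critical concentration of roughly 0.1–0.2 µM, and an hour at 37°C in KCl and magnesium should bring both mixtures near their plateau, whatever their early rates. There is only one espin per twenty actins, so one-to-one monomer sequestration could remove at most about 5%. Both proteins also carry the same monomer-binding domain. Polymer amounts should thus be too similar to explain a clear difference in bundle size.

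L145A retains the C-terminal bundling module, so it should still bundle, while actin alone should show dispersed filaments. I will compare the proteins using each preparation as a replicate.

If the supposition holds, wild type should make thicker bundles than L145A, with more filaments and higher fluorescence per unit length.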